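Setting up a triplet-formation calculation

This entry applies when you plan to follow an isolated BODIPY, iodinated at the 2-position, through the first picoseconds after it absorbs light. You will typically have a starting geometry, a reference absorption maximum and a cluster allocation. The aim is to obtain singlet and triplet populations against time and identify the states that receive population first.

1. Optimize with dispersion-corrected B3LYP/dhf-TZVP and an iodine pseudopotential, so that every method is compared at the same geometry.

2. Calculate ten excited singlets and ten triplets with ADC(2) and each candidate functional. This step matters most. In this dye, B3LYP describes the lowest singlets well but underestimates the iodine (n,π*) energies by over 1 eV, because these are charge-transfer states. The absorption maximum cannot reveal that error.

3. Pair the states by their orbitals, since an error that large changes their order.

4. Compare energies and spin–orbit couplings, covering the (n,π*) and C–I σ* states. At planar geometries, their couplings reach about 1,000 times those among the low (π,π*) states.

5. Select M06-2X or Tamm–Dancoff BHLYP, accepting BHLYP's poorer S1 energy. Both remove most of the (n,π*) error, a gain established for energies rather than rates or yields.

6. Start surface hopping with Tamm–Dancoff BHLYP-D3 over S0–S6 and T1–T10, so that routes through the iodine states are open to the trajectories.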